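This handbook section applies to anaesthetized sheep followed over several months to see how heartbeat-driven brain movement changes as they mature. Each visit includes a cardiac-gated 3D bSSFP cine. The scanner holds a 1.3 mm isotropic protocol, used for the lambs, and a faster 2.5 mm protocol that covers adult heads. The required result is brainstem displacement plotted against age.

The usual approach is to enlarge the voxels as the animal grows, match the processing, and assume that any error will understate motion. However, phase-based optical flow can overestimate displacement above about 1.8 mm, even with identical matrices and physical smoothing. A protocol change could therefore masquerade as maturation. The estimator works from intensity changes and may mistake fluctuating mixtures of tissue and cerebrospinal fluid for movement.

1. Use 1.3 mm at every visit. This matters most, because there is no established correction afterwards.
2. Before including existing 2.5 mm scans, image one sheep twice with each protocol. Keep the resolutions separate if they differ by more than the repeats do. The evidence for the threshold is qualitative, its cause is untested, and it may differ in sheep.
3. Log heart rate and inspect for global flicker, since both affect amplitudes.
4. Pad images to a shared matrix so the filters match. Padding k-space would alter the spacing.
5. Apply a six-orientation complex steerable pyramid to obtain responses R, whose phase φ tracks position and whose amplitude A supplies weighting.
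6. Concatenate five copies of the cycle for sharper filtering, then keep harmonics one to four of the phase change Δφ.
7. Calculate ∇φ = Im(conj(R)∇R)/A². Demodulate before differentiating and restore the carrier analytically to limit numerical error.
8. Minimize Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels and a Gaussian window W, initially with σ = 6 mm. Scale u by voxel spacing to get millimetres.
9. Tune for sheep by amplifying levels and bands individually, keeping coherent ones, and raising σ until the field stabilizes. Lock the settings so visits remain comparable.
10. Exclude motion exceeding 1.5 voxels, where linearization fails.
11. Report apparent displacement and check it against DENSE or integrated phase-contrast velocity, because a plausible waveform can have the wrong size.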